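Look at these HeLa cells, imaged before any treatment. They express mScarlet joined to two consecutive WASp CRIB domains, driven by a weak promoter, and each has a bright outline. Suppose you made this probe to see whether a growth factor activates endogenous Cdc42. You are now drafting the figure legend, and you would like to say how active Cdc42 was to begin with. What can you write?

You cannot infer activity from that outline. Back-to-back WASp CRIBs can settle on the membrane unstimulated, so the extra avidity may have cost you your baseline. Lipid binding might explain it, but that is untested. Move mScarlet between the domains, or attach just one domain to dimericTomato. Both arrangements partly prevent the outline and relocate better than a lone CRIB, with the dimer responding most. Compare their resting images with free fluorescent protein, discard any that remain strongly outlined, and only then add your growth factor.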